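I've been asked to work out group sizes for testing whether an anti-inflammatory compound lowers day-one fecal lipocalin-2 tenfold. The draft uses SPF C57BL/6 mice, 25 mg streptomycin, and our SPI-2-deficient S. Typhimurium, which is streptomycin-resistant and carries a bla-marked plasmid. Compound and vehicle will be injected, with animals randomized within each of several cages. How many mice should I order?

Cage effects are the obvious concern, but randomizing within cages keeps them from being confused with treatment.

What I haven't got is the vehicle group's mean. The draft takes for granted that once the residents are knocked back and the infection takes, disease will follow. But depletion leaves a community behind, and the host's reaction can depend on that community as well as on the bacterial load. A power calculation inherits whatever I assume about this.

For an SPI-2 mutant after streptomycin, the assumption is poor. SPI-1 is intact and colonization is good, yet lipocalin-2 often sits below 100 ng/g at 24 hours. There would be almost nothing to suppress, so a useful compound could look inactive even in large groups. After ampicillin, levels are roughly a hundred times higher. I couldn't have reasoned my way to that, since the trigger is unknown, and our colony may give a different margin.

So the regimen comes before the order. I'll confirm that the plasmid makes our stock ampicillin-resistant, then gavage a small pilot group with 20 mg ampicillin sodium salt in 50 µL sterile water. They'll get 5 × 10^7 CFU orally 24 hours later, along with vehicle injections. I want low lipocalin-2 beforehand, values well above 200 ng/g at one day, and histology that agrees. Then I'll calculate group sizes from the spread of the log values, and use that same ampicillin pretreatment in both arms.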